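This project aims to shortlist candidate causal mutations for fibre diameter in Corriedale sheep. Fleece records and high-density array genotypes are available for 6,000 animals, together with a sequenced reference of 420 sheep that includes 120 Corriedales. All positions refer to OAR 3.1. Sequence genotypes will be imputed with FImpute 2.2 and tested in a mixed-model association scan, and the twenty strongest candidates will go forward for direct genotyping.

The customary route would be to impute every filtered variant and rank the association results. However, stretches rich in sequence variants and poor in array markers can halt a whole FImpute chromosome, or yield inaccurate genotypes that distort the shortlist.

We will therefore first compare both counts in each 1-Mb window with chromosome medians and flag such stretches. Chromosome 10 at 70–74 Mb will be omitted from both genotype sets and the map, with indices renumbered. Support for this exclusion is limited, so we will check it against our counts. Any other chromosome that aborts will be rerun without its worst flagged block. Omitted intervals will be listed as untested.

Five-fold cross-validation on withheld Corriedales, masked to array density, will give each window a mean true-versus-imputed correlation. Signals from windows below about 0.7 will be labelled unreliable.

If we switch to Eagle and Minimac3, we will initially require R² above 0.4 and calibrate this against cross-validated accuracy. Because that filter can discard over half of missense variants, we will review rejected candidates under each peak.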